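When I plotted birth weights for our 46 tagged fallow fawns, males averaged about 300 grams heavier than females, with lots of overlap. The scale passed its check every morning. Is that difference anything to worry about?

No, that is just what you'd expect. Male fallow fawns are typically born a few hundred grams heavier than females, and plenty of overlap is normal because the mother's size, age and condition also affect weight. Your daily checks give you good reason to trust the scale.

Report the mean and sample size for each sex, along with the difference and its 95% confidence interval, which may be fairly wide with 46 fawns. Keep sex in any later models of weight or survival. If some fawns were caught a few days after birth, include estimated age too, since they can gain 300 grams in about two days.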